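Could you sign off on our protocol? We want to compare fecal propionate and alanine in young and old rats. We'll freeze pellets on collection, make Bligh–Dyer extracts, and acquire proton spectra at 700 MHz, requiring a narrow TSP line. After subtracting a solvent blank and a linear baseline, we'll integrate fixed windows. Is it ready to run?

You are asking one blank to represent every sample. Where samples bring their own background into the measured range, differences in that background end up in the result. Bacteria in dark wood hydrolysate, for example, can lighten their medium while the uninoculated blank stays dark, so optical density understates their growth.

Your blank likewise misses what each pellet contributes, although your error would be upward. If old rats' feces leave more residue, you could report an age effect on alanine that doesn't exist.

Add a step first. Broad signal at 1–5 ppm can survive Bligh–Dyer extraction and linear correction, even with narrow TSP. Ideally, ultrafilter all samples as fecal water through 3 kDa membranes rinsed ten times. Otherwise, filter matched aliquots from each age group. From each point in the unfiltered spectra, subtract the lowest value within 175 Hz on either side, then re-zero on a signal-free region. Try several widths, and apply the one that best matches the filtered baselines to both groups.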